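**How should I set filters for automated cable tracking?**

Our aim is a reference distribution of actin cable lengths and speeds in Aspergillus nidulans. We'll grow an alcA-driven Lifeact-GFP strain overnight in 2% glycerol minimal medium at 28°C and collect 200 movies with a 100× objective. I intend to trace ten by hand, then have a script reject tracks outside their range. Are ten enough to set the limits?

**Accepted answer**

Consider what your training and test movies have in common: a marker attached to the working structure in every cell. If a marker changes its target, all the samples shift together, and their agreement hides the change. In the mouse dentate gyrus, for instance, heavily expressed slow calcium indicators make the recorded neurons more excitable, even though spot checks of the animals can look fine.

Your marker stabilizes actin. On glycerol, cables elongate about six times too slowly and grow three times too long. Filters fitted to them would enshrine the artefact, and might throw out normal cables as tracking errors. Tracing more movies won't help.

Change the medium before fitting anything, because merely derepressing alcA already supplies too much Lifeact. Grow and film in 2% threonine plus 0.01% glucose, where slight repression tempers induction enough to give dimmer but visible cables with largely restored dynamics. Keep inoculum, volume and growth time fixed, as glucose consumption may shift expression. Record every 100–200 ms, and check that your ten traced movies show cables around 2–5 µm long growing at roughly 0.4–0.6 µm/s. Then set generous limits around those tracks, and compare with a separate GFP-tropomyosin strain on glycerol before calling the distribution a reference, since even this dose of Lifeact can leave cables about 1.4 times too long.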